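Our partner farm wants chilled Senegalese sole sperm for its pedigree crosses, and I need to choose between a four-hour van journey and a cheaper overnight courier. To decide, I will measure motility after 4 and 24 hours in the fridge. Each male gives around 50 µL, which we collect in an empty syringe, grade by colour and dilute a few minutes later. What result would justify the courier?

Fix collection first, or you will be timing sperm that is already damaged. Urine gets into practically all sole milt, and even minutes undiluted shorten its storage life. Preload 200 µL of modified Leibovitz extender and draw everything straight into it, whatever the colour. Then measure, top up to four parts extender per part milt, and store at 4°C. Choose the courier only if every required male retains enough motile sperm for his cross at 24 hours. Expect some samples to stop entirely, so favour the van and retest on arrival.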